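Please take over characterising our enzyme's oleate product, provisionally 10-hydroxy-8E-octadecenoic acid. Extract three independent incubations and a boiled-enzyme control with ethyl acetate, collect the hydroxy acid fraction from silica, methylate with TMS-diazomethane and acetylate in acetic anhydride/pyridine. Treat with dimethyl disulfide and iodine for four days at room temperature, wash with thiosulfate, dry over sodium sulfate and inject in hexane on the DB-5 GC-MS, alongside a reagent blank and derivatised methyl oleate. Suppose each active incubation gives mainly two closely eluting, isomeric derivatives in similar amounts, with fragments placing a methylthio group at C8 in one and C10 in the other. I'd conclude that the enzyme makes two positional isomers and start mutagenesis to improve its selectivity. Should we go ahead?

We can follow the proposed molecule through each step. Autoxidation of oleate could give several allylic alcohols, but it should also produce oxygenation at C9 and C11 and appear in the boiled control. Brief silica exposure, methylation and acetylation in pyridine should largely preserve the position of the oxygen. They do, however, leave us with an allylic acetate, which has a leaving group at C10 beside the 8,9 double bond.

Ordinary dimethyl disulfide addition takes roughly hours to a day, and we are allowing about a hundred hours with iodine. Even a side reaction with an illustrative half-life of one day could get more than ninety percent of the way to completion. Loss of acetate would give an allylic cation spanning C8 to C10. Both ends carry similar alkyl chains, so sulfur should attack them at nearly equal rates. One pure alcohol would then yield the 8-methylthio-9-ene and the 10-methylthio-8-ene, closely eluting and in roughly equal amounts.

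That matches the supposed result better than normal addition, which would put methylthio groups on both C8 and C9 and retain the acetate. The expected adduct has a mass of about 448, against 342 for the substitution products. A true mixture of 8- and 10-hydroxy isomers could converge on the same pair, so the ratio cannot report enzyme selectivity. Methyl oleate has no allylic leaving group and would behave normally, while independent incubations would simply repeat the scrambling.

The pair is very likely a derivatisation artefact, so we should hold the mutagenesis and make one change: locate the hydroxyl by hydrogenating an unacetylated portion of the methyl ester and running its trimethylsilyl ether on GC-MS. The 10-hydroxy compound should give ions at m/z 273 and 215, and the 8-hydroxy compound at 245 and 243. Only substantial amounts of both would justify engineering selectivity.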